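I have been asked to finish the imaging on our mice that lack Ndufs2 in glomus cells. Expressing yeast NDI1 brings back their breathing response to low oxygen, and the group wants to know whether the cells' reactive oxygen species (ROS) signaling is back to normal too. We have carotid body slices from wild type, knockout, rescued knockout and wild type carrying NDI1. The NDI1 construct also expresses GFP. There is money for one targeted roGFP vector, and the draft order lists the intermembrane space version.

A roGFP trace reports oxidation where the probe sits, without revealing where the oxidant came from. Normally, hypoxia raises ROS in the intermembrane space (IMS) and lowers it in the matrix. But NDI1 faces the matrix. When reduced ubiquinone accumulates, NDI1 probably stalls and leaks electrons there, turning the fall into a rise. Peroxide diffusing outward could then give me a normal-looking IMS trace. I will therefore change the order to matrix-targeted roGFP.

First, I need NDI1 without its GFP reporter, which would contaminate the measurement.

Next, I will record each cell continuously through baseline, hypoxia near 15 mmHg and recovery. After subtracting background, I will calculate the excitation ratio R = F400/F484 and then ΔR = R(hypoxia) − R(baseline), reading before reoxygenation. Positive values mean oxidation. Once the trace recovers, I will add 0.1 mM hydrogen peroxide to check the probe.

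The decisive comparison is the sign of ΔR. I expect negative values in wild type and knockout, and positive values in both NDI1 groups. Wild type carrying NDI1 cannot be my neutral control, since the yeast enzyme appears to override complex I. The evidence for this pattern is thin, so pilot recordings must confirm it and give me its size and variability.

Finally, I will check which enzyme carries the response using NADH autofluorescence and 1 µM rotenone. In wild type, rotenone should raise NADH and prevent a further hypoxic rise. With NDI1, it should do little, and the hypoxic rise should persist. That rise may also be faster than normal.

If a reversible matrix rise appears only with NDI1, I will report rescue with altered ROS compartmentalization. Leakage at NDI1 and outward diffusion will remain inferences, and I cannot claim that ROS drives the rescue, because NADH signaling returns too.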